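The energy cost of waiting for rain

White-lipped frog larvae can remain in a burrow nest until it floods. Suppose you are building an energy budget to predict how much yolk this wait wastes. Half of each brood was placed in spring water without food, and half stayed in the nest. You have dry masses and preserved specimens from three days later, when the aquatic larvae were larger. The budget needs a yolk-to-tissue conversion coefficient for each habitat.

Before fitting either coefficient, open specimens from both habitats and score yolk, foreign gut contents and feces separately. Unfed swimmers may swallow microbes and debris, filling their guts within two days while nest siblings remain packed with yolk. Anything digested or still inside can inflate apparent conversion, exaggerating the cost of waiting. Divide dry tissue gained by dry yolk lost, excluding gut contents, using only samples that precede ingestion. Without such samples, leave the aquatic coefficient undetermined. Evidence for this feeding is limited and its effect on growth is unmeasured, so check your own animals.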